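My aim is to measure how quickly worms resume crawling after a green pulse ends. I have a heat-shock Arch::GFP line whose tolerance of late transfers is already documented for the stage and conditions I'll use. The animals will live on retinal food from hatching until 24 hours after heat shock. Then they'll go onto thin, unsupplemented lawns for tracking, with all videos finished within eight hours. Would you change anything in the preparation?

Arch works only with retinal, and the supply has to continue after the protein is induced. Feeding that ends within 3 hours of heat shock leaves worms with no light-induced paralysis, even if they have eaten retinal all their lives. In that situation you would have no pauses to time.

Your transfer comes at 24 hours, which makes the difference. After withdrawal that late, this line still responds a day later, and your eight hours of filming fall comfortably inside that period. Because the line, stage and conditions are the documented ones, you need neither supplemented tracking lawns nor a separate test of the feeding schedule.

Return the worms to retinal food after heat shock and move them at 24 hours. Let them settle, film some baseline crawling, and give the green pulse. For each animal that stops, measure the interval from light-off to its first body bend, and note the time since induction as you normally would. Use the unsupplemented lawns and record as planned.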